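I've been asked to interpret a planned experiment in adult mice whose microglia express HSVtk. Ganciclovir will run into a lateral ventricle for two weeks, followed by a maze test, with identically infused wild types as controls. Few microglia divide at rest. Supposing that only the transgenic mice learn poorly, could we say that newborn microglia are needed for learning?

Surgery and drug side effects don't trouble me much, since the controls get both. What catches my eye is a long exposure being justified by a snapshot of division. If killing cells makes their neighbours divide, an agent aimed at dividing cells may work through the whole population.

Microglia do proliferate after depletion. I could therefore be blaming a few missing newborn cells for the effects of losing most microglia.

I know that in NG2-HSVtk rats, 240 μg of intraventricular ganciclovir daily can destroy about 85% of hippocampal NG2 glia in one day and over 99% in two, probably through compensatory division. Even there, labs' results are mixed, and I can't transfer those timings to microglia. I'll ask for total microglial counts early in the infusion and at testing, with BrdU given during infusion to look for recruitment. If the total collapses, I'll report a deficit following broad ablation and drop the claim about newborn cells.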